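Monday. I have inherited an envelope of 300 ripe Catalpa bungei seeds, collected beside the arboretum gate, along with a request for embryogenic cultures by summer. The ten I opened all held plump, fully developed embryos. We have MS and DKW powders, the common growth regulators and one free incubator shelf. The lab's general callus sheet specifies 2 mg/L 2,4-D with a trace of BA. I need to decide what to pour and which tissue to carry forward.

I will skip the general sheet, since these embryos are likely to give only brown, dying callus on 2,4-D with so little cytokinin. I will pour MS with 1.5 mg/L BA and 0.2 mg/L NAA and incubate in the dark at 25°C, expecting a little over half to form green callus. I must keep those firm green lumps, however unpromising they look. Embryogenic tissue comes from them later, after a passage on DKW and a return to MS, both with cytokinin dominant. The evidence covers just one genotype, so I will check colours at day 20 and confirm that embryos follow.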